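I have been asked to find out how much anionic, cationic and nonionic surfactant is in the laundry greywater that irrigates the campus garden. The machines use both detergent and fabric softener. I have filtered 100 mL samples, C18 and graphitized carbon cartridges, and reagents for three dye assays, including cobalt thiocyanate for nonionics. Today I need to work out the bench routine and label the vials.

I should give each cartridge its own vial and run all three assays on both extracts. One combined extract would save work, but detergent anionics would mask softener cationics, probably by pairing with them so that the dye cannot bind. A severalfold excess can erase the signal. Cationics also make cobalt thiocyanate overread nonionics.

The cartridges partly solve this for me, since C18 favors anionics and carbon favors cationics, while both collect nonionics. I will load C18 first, put its flow-through onto carbon, and elute each with 8 mL of acetonitrile. After drying under nitrogen, each residue gets 4 mL of ultrapure water.

Each reading becomes C = D × (A − A_blank)/m, using absorbance A, that cartridge's procedural blank, calibration slope m and any extra dilution D. My total for each class is then (C₁ × 4 mL + C₂ × 4 mL)/100 mL.

The supporting evidence covers few surfactants, and greywater may overload the cartridges. I will check breakthrough, carry a mixed standard through, and spike replicate extracts with cationic standard to reveal leftover masking.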